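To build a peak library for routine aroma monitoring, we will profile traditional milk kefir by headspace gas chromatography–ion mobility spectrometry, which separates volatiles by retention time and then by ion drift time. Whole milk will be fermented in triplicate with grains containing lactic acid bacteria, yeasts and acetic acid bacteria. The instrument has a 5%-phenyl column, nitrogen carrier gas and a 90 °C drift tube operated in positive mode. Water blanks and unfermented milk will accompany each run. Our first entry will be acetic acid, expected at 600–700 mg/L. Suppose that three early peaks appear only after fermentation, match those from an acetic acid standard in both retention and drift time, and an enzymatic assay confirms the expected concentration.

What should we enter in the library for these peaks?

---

Three peaks from one compound are possible in ion mobility, because a molecule can form a protonated monomer, a proton-bound dimer and sometimes a larger cluster. These form after the column, so they must share a retention time. If your peaks elute at different times, they represent different substances, however well they match the standard. Background from the milk or instrument is an unlikely source, since it would appear in your controls.

The enzymatic assay shows that acetic acid is in the liquid, but not that it produces these signals. With a pKa of 4.76, roughly two thirds is undissociated at a typical kefir pH of 4.5, so dissociation will not hide it. Even the neutral acid strongly prefers water, though, with an air-to-water concentration ratio near one in a hundred thousand at room temperature. It also tends to tail on a 5%-phenyl column, so its signal may be modest.

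Ethyl acetate, by comparison, escapes from water several hundred times more readily and competes better for protons in positive mode. A trace of this or another volatile impurity in your standard could therefore rival the acid itself. Kefir yeasts make acetate esters too, so the same peaks could appear only after fermentation and match the standard in both dimensions. Ethyl acetate also elutes close to acetic acid on this column, so even a shared retention time would not settle the assignment. Every observation you describe could hold while the library ends up tracking an ester.

I would enter the three peaks as unassigned for now, because misidentification is a serious risk, although some may well be the acid. Bring portions of both kefir and standard to about pH 8 and run them promptly. Over 99.9% of the acid will become nonvolatile acetate, so its peaks should collapse while neutral volatiles persist. Then compare any survivors with authentic standards, starting with ethyl acetate. Enter as acetic acid only the signals that elute together and vanish on neutralisation.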